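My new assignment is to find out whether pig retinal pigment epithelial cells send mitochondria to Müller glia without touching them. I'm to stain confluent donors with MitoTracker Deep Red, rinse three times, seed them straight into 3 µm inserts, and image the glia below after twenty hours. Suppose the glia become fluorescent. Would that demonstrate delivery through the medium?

The barrier separates the cells but leaves them sharing liquid, and my evidence is a label that might cross unaccompanied. Wherever that's possible, bystanders collect signal and get counted. It happens in single-cell secretion assays, where antibody strays between open capture particles and makes idle cells appear active.

Here the stray material would be dye seeping from newly stained donors, and the glia's own mitochondria would capture it. I don't know how much these donors leak, but I could end up announcing contact-free transfer when no organelle had moved.

To interpret this, I need donors that have had roughly a day in dye-free medium, because rinses leave releasable dye inside. I'll stain a day ahead, rinse with PBS, wash five times, rest them attached for 24 hours, and wash twice at harvest. Since the interval is untested in these cells, I'll run 0.4 µm inserts alongside, which should leave the glia nearly dark. Any discrete labelled mitochondria under the larger pores will then need confirming with a mitochondrially targeted fluorescent protein.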